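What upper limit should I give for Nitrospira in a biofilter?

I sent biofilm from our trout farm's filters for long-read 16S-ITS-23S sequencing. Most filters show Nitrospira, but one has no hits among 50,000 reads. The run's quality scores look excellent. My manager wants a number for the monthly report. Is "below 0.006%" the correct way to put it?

Reads appear only after a long template has been amplified, passed filtering and been classified. Some strains fail along the way, so even a genus above 10% can score zero. Neither your depth nor your other filters rules that out.

Run Nitrospira and total bacterial qPCR on that extract, including positive controls and extraction blanks. Signal well above the blanks means sequencing missed it. If negative, report the validated qPCR limit relative to total 16S copies. Meanwhile, omit the number. Labs report mixed experiences, so check your provider with a mock community.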